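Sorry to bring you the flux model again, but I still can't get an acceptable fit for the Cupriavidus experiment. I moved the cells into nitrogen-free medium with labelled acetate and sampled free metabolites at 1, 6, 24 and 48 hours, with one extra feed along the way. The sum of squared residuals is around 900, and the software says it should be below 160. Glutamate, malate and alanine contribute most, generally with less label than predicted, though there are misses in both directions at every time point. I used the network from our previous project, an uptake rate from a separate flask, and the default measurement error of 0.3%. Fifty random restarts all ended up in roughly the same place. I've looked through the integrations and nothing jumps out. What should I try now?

I'd suspect the steady-state assumption. Nitrogen-starved Cupriavidus stops growing, stores PHB and recycles unlabelled protein, and your extra feed shifts the fluxes again. One flux set is unlikely to cover 48 hours, however many restarts you run.

Fit just 1 and 6 hours as isotopically nonstationary, with growth near zero, a PHB sink and uptake loosely bounded. Then add unlabelled inputs to glutamate and alanine, followed by CO2 exchange, keeping only clear improvements.

Also replace 0.3% with your replicate scatter. An error of 0.7% alone would bring 900 down to about 165, so justify it independently and check that the bias disappears.

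If it still fails, repeat with six to eight samples within the first hour of labelling, starting at seconds, and measure acetate, PHB and pool sizes in the same flask.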